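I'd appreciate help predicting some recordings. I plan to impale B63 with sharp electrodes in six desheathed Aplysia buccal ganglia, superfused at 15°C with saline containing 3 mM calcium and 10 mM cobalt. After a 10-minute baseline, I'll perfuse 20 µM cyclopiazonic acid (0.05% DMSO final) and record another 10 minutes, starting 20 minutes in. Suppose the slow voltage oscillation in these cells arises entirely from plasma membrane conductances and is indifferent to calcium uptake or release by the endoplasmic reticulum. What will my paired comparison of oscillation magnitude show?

I picture B63 settling after impalement, its chemical inputs silenced by cobalt and low calcium. Cobalt also blocks calcium channels, so a rhythm that required them would already be missing at baseline. Once equilibrated, though, the cell sees the same saline in both recordings, so this should not create a paired difference.

Next it meets 0.05% DMSO, about 7 mM. Could that alter its membrane? Against saline of roughly 1,000 mOsm, this is under 1%, from a solute that quickly equilibrates. Appreciable electrical effects generally need concentrations many times higher, so I would dismiss it.

Over the next 20 minutes, cyclopiazonic acid inhibits the reticulum's calcium pumps and stored calcium leaks out. The cell might open store-operated channels, but cobalt should largely block that entry, and by your premise the oscillator is indifferent to store handling. By the end it has been impaled for about 40 minutes at 15°C, which is undemanding for an Aplysia neuron.

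I therefore expect the oscillation to continue at essentially its baseline magnitude. The six paired differences should scatter around zero, with treated-to-baseline ratios near one and no systematic drug effect.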